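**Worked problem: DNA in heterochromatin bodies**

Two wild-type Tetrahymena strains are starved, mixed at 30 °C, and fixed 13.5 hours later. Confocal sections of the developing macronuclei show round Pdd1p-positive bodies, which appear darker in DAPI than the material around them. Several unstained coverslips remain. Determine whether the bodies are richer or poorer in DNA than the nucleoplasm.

The darkness does not establish depletion. Qualitative imaging shows that these bodies react intensely with anti-DNA antibodies, so they probably contain concentrated DNA that DAPI underreports. With the reason unknown, other dyes cannot be presumed better.

Label the spare coverslips with antibodies to double-stranded DNA and Pdd1p, plus DAPI. Define bodies by Pdd1p, and calculate their background-corrected intensity relative to nucleoplasm for each DNA label. Anticipate antibody enrichment alongside a DAPI deficit. Verify that DNase removes the antibody signal, and confirm by in situ hybridization that germline-limited DNA occupies the bodies.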